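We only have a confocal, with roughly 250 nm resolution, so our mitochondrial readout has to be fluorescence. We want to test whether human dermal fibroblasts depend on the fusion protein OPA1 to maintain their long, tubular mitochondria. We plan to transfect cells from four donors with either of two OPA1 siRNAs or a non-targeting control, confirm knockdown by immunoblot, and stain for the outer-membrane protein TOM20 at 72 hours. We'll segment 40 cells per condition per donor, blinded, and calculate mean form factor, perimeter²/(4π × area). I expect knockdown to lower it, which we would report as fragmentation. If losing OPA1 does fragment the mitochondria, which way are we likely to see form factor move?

Form factor is 1 for a circle and rises as an outline lengthens or branches. A tubule that appears 5 µm long and 0.5 µm wide scores about 3.6, whereas a 1 µm fragment of the same width scores about 1.2. Fragmentation should therefore lower it, provided your images preserve that difference.

At 250 nm resolution, blur widens both shapes but leaves them easily distinguishable. Closely packed fragments could merge into irregular, high-scoring objects, particularly near the nucleus. However, control tubules merge there too, and fibroblasts have broad, thin peripheries where mitochondria are better separated. Each clump also counts only once among many fragments, so I would expect merging to shrink the decrease without reversing it.

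The stain needs some thought because OPA1 fuses the inner membrane, while TOM20 marks the outer one. You could miss separate inner compartments within a shared envelope, but fission continues after knockdown and divides both membranes, so separated fragments will be visible. Markedly swollen fragments could also appear as TOM20 rings, which would score high if segmented as hollow objects. For ordinary submicron fragments, though, lateral blur and an optical section about as thick as the organelle will largely fill the center.

Could the score fall without fragmentation? Swelling alone makes a tubule rounder, but even doubling the width of that 5 µm tubule only brings it to about 2.2, and it would still look like a long tubule in your images. Rounding caused by transfection should also appear in the non-targeting control, while agreement between two siRNAs with confirmed knockdown would make an off-target effect unlikely. Blinding and four donors address selective scoring and a peculiarity of one culture.

If losing OPA1 fragments the mitochondria, you are likely to see mean form factor fall toward 1. Go ahead as planned.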